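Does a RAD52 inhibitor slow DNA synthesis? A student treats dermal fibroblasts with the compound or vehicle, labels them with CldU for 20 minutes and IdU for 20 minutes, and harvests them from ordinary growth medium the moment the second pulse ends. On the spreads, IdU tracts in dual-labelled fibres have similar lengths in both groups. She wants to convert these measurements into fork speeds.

A tract stains wherever at least one labelled strand remains. When labelled forks are held in hydroxyurea, loss of one strand can therefore go unseen unless S1 nuclease removes its partner before spreading.

These cells, however, were harvested straight after labelling, with no arrest, and the question concerns distance travelled. Ordinary spreads measure that directly. Distance is length multiplied by the stretching factor, so speed in kb/min equals IdU length in µm × 2.59 kb/µm ÷ 20 minutes, using the customary calibration. Her similar lengths indicate similar speeds.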